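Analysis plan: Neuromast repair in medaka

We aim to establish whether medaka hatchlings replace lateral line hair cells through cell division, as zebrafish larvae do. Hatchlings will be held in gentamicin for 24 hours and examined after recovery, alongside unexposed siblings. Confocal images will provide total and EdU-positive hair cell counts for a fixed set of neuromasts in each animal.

A hair cell carries EdU only if a precursor was synthesizing DNA while the label was available. In zebrafish, proliferation peaks around 12 to 21 hours after acute damage. If medaka are similar, labeling from washout could miss the response and falsely suggest that this species repairs neuromasts without division.

We will therefore supply EdU throughout the gentamicin exposure and follow with plain medium. Our starting conditions will be the zebrafish ones: 500 µM EdU with 200 µM gentamicin for 24 hours, then a 48-hour chase. Controls will receive EdU alone on the same schedule.

The primary outcome will be the exposed-minus-control difference in labeled hair cells per neuromast, averaged per animal. Regrowth will be calculated separately as the final hair cell count minus the mean in groupmates fixed at washout.

The case against late labeling is only qualitative even in zebrafish, and medaka kinetics may differ. We will first check dose tolerance and pilot pulses during exposure, after washout and spanning both. Regrowth without excess label will prompt a review of timing before any claim about mechanism.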